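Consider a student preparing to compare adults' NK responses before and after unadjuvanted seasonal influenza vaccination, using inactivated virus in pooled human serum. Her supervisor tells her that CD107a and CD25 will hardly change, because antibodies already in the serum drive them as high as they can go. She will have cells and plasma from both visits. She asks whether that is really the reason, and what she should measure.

The explanation is possible but unproven. Serum IgG does support both markers, which respond before vaccination and change little afterward in fixed serum. However, removing IgG has not been shown to uncover a vaccine effect. Laboratories obtain differing results, so she should pilot two assays on several donors, including an IgG-depleted control. To detect altered cells, she should compare baseline and two-week IFN-γ in fixed serum, grouped by cytomegalovirus status. To detect altered antibodies, she should compare CD107a on identical baseline cells given pre- or post-vaccination plasma, separately for each vaccine type.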